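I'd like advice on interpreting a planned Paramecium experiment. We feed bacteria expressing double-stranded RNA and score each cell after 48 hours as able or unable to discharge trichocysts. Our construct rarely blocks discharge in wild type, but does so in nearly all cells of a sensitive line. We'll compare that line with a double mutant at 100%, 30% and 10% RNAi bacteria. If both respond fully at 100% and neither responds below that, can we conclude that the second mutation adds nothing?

You would be inferring equality from measurements made only at the ceiling and the floor. Differences in sensitivity show up between those extremes, and that region can be narrow. In particular, when a weak treatment just manages to trip an all-or-none response, the informative doses may all lie slightly below the maximum.

Your construct's poor performance in wild type hints that the sensitive line has little silencing to spare. It might lose the phenotype at 80% RNAi bacteria while the double keeps it down to 50%, and you would get exactly the result you describe. You could conclude only that both transitions lie between 30% and 100%. Claiming no enhancement would risk a false negative.

In C. elegans, nearly complete arrest of lin-35 mutants by cel-1 RNAi can shrink to about 5% when vector replaces a third of the food, probably because knockdown slips below a threshold. Support is limited even in worms, so treat this as a reason to check your cells.

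Titrate the sensitive line with density-matched mixtures containing 100%, 85%, 75%, 67% and 50% RNAi bacteria, extending downward only if most cells still respond at 50%. Pick the strongest mixture at which about 5–20% fail to discharge, without holding out for a midpoint. Then feed the double and both singles from that same preparation, where enhancement should appear as a rise above both.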